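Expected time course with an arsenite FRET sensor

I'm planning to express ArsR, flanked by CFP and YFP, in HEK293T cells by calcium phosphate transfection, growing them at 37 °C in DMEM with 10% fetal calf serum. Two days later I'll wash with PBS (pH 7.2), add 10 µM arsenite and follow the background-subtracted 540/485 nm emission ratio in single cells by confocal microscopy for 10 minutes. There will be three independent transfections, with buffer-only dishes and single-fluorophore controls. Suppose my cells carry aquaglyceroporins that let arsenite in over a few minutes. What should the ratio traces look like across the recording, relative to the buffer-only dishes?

ArsR evolved in bacterial cytoplasm and relies on reduced cysteines to bind arsenite, so I first ask whether HEK293T cytosol provides them. It is also reducing, and ten minutes in PBS should not change that. Its millimolar glutathione will bind some arsenite, but ArsR normally works against similar competition in E. coli, and the bath is a huge reservoir. I would expect that to affect response size without abolishing it.

I also wonder about YFP, whose brightness can depend on pH and chloride and falls with bleaching. Moving from DMEM to PBS could cause drift, but buffer-only dishes share it, and 10 µM arsenite is far too little to shift cellular pH directly. Your single-fluorophore controls would reveal effects on the fluorophores themselves.

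With entry taking a few minutes, I expect treated traces to start at the control ratio, separate progressively over the first minutes, and approach a plateau late in the recording, while buffer-only traces stay roughly flat. The ratio will fall if binding separates the fluorophores and rise if it improves their coupling, which depends on your construct. The shift should persist while arsenite remains, and will be clearest with each cell normalised to its own baseline.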